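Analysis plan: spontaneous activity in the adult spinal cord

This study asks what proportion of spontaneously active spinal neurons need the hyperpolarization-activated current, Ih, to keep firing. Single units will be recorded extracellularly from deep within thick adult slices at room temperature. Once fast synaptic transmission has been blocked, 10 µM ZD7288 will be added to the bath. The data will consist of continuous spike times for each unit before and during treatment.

The primary outcome will be firing during minutes 85–90 of a 90-minute application, divided by the rate just before it. Nearly complete Ih block can take 70–90 minutes in such tissue, so a conventional 15-minute reading could make dependent neurons appear resistant. Because this timing rests on little evidence, we will first voltage-clamp a few cells at matching depth, temperature and flow. We will plot 1 − I(t)/I(baseline), where I is Ih amplitude, and move the window if necessary to where block levels off near completion. Steady firing will not justify stopping sooner.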